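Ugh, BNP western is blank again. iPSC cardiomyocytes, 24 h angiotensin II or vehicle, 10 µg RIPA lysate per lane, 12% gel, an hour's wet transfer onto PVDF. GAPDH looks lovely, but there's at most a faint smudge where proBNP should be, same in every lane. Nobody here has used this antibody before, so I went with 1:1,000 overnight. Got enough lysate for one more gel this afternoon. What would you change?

My best bet is that there's too little proBNP on the membrane. It's small (about 12 kDa unglycosylated), so it can run near the front of a 12% gel and pass through PVDF while GAPDH looks fine. Much of it is also secreted, which makes 10 µg a light load. The untested antibody is my next suspect.

Before using the lysate, check that the datasheet shows westerns of human proBNP, since BNP is poorly conserved between species. If it's only validated for rodent samples or ELISA, save your lysate for a better antibody.

Otherwise, load 30 to 40 µg, pooling replicates if necessary, on a 15% or Tris-tricine gel, and stop with the dye front well above the bottom. Transfer onto 0.2 µm PVDF in 20% methanol without SDS, at 100 V for 30 minutes, with a second membrane behind the first. Check both with Ponceau, then use the primary at 1:250 to 1:500 overnight and your most sensitive ECL. Leave the membrane uncut, because glycosylated proBNP can smear up to around 35 kDa, and probe for GAPDH afterwards.

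Give one lane to a positive control if you can borrow one, ideally recombinant proBNP or lysate from endothelin-1-treated cardiomyocytes. Small proteins on the backing membrane mean you're still overtransferring. A blank control despite good transfer points to the antibody, while a good control with blank samples points to low abundance.

Even a working blot may show no difference, because angiotensin II is often a weak stimulus in these cells. Next time, include 10 nM endothelin-1 for 24 hours, and add brefeldin A to a set of wells for the last three hours to trap proBNP inside. If today's blot fails, switch to NPPB qPCR or an NT-proBNP ELISA on medium from wells without brefeldin. If you kept the medium from this experiment, you may already have your answer in the freezer.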